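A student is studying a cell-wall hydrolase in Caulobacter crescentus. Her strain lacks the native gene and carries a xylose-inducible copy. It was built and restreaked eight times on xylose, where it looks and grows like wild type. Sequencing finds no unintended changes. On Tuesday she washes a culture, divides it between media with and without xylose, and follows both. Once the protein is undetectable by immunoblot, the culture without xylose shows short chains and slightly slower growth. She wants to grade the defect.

1. When can restreaking make a separation defect look misleadingly small?

This can happen when cells are propagated without the enzyme. They may adapt within roughly five passages, even though sequencing finds no suppressor.

2. Do her eight restreaks raise that concern?

No. Xylose kept the enzyme supplied throughout, so the cells first experienced its loss during Tuesday's experiment.

3. How should she grade the defect?

She should compare growth rates and chain-length distributions with and without xylose across replicate cultures, as usual. If the replicates agree, she can report a mild depletion defect under these conditions.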